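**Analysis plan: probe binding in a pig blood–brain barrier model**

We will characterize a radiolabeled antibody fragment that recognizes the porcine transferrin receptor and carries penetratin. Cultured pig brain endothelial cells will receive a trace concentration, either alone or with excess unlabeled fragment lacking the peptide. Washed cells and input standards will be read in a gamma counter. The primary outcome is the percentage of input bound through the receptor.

Matched receptor-negative cells will also be assayed with and without competitor, under identical conditions. The outcome will be the competition-induced decrease on positive cells minus the decrease on negative cells, with all four errors propagated.

The second decrease is needed because peptide-free competitor may remove conjugate held elsewhere on the cell. The first alone could exaggerate receptor binding and will not be presented as a lower limit.

Support for this adjustment is thin and comes from nanobodies, so our negative cells will test its relevance. If none are obtainable, we will report only "blockable" binding.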